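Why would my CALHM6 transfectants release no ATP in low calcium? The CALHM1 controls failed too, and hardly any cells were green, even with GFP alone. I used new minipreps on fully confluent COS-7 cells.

Your transfection almost certainly failed. With hardly any green cells even with GFP alone, too few cells expressed either channel for the ATP result to mean anything.

The likeliest cause is confluence, because contact-crowded COS-7 cells divide slowly and transfect poorly. Split a healthy culture and seed about 40,000 to 50,000 cells per well of a 24-well plate, aiming for 60 to 80% the next day. Start with 500 ng DNA and 1 to 1.5 µL Lipofectamine 2000, or your reagent's equivalent, making the complexes in serum-free medium.

The minipreps come next. Endotoxin and salt can hurt transfection, and residual RNA inflates the apparent concentration. Check for a strong supercoiled band on a gel, an A260/280 near 1.8 and an A260/230 around 2, or make endotoxin-free midipreps.

To separate these, transfect your new GFP prep and a colleague's proven one into both subconfluent and confluent cells, and look after 24 hours. If both work only at the lower density, it was confluence. If only the borrowed DNA works, remake yours. If neither works, try fresh reagent, then a new vial of mycoplasma-tested cells. I'd want roughly half the cells green before measuring ATP again.

When you repeat it, assay at about 24 hours, since CALHM1 overexpression can be toxic. Wash gently, rest the cells for 30 to 60 minutes, then compare 2 mM calcium with calcium-free buffer containing EGTA over five to ten minutes, checking LDH for leakage.

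Even once CALHM1 works, expect CALHM6 to stay negative in low calcium, probably because it remains mostly intracellular. Check that it reaches the surface before concluding that it can't release ATP. A better test is to compare wild-type and knockout macrophages, letting ATP accumulate for three hours in normal calcium-containing medium with 50 µg/mL poly(I:C), 100 ng/mL LPS and 1 mM ARL 67156 to slow breakdown. Give unstimulated controls ARL alone, and don't assume these stimuli will work in COS-7.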